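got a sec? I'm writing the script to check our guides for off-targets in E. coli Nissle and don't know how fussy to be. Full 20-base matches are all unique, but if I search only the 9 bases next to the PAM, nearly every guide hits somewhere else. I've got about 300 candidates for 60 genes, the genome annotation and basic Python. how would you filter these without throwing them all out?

Those hits are normal. In a genome of Nissle's size, nine bases plus a PAM will match a few times by chance, so I'd rank guides by where the hits land and how long the match is.

Index every PAM-adjacent 9-mer on both strands in a dictionary, including Nissle's two cryptic plasmids if your strain retains them. For each off-target hit, count consecutive matching bases outward from the PAM, and record the gene and strand.

Reject a guide if it matches nine or more bases somewhere that could silence an essential gene or one relevant to your phenotype. That means the promoter on either strand (roughly 100 bases upstream of the start codon), or pairing with the non-template strand within the gene or earlier in its operon. K-12 essential genes are a reasonable proxy. Elsewhere, penalise matches of about 12 or more and tolerate shorter ones. Also flag the toxic five-base "bad seeds" from Cui and colleagues (2018).

Keep the best two or three per gene, and design more for any gene left short. Agreement between guides with different seeds is your best evidence that a phenotype is real.

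Test the strand logic on a known working guide first, since it's easily reversed. An effective spacer within a gene reads as the reverse complement of the coding sequence.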